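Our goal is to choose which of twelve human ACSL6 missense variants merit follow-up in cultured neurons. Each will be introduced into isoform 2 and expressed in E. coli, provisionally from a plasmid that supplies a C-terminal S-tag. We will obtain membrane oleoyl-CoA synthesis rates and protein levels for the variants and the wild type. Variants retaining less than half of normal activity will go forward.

The parent construct will be validated before any variant is made. Wild-type isoform 2 bearing a C-terminal S-tag has about one tenth the activity of the N-terminal hexahistidine form in E. coli membranes at 5 μM oleate. A baseline that low could sink into background, making harmless and damaging variants hard to separate. The outcome is not consistent across labs, so we will test it locally.

Why the activity falls is unresolved. One idea, lacking a direct test, is that the extension impedes the C-terminal domain as it moves to complete the active site. Another is that this specific fusion folds badly or aggregates in E. coli. We need not choose between them, as either would make the same precautions appropriate.

1. Adopt full-length ACSL6 with N-terminal hexahistidine as the default parent, terminating translation immediately after the last native residue.

2. Express that parent, the S-tagged wild type and untagged wild type from one backbone, each in its own culture.

3. Record initial rates from three independent membrane preparations at 5 μM and saturating oleate. Limit Triton X-100 to less than 0.1 mM.

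4. Calculate activity as (sample rate − empty-vector rate)/ACSL amount, using a common anti-ACSL antibody whose binding site the variants leave unchanged.

5. Require clear untagged activity above background. Retain the default parent if it matches that reference. Otherwise, use the S-tagged form if it matches, or untagged enzyme if neither does. This selects a construct but does not explain any difference.

6. Build all variants in the selected format, assay them in the same way, and divide each activity by that of the corresponding wild type.

We will not assume that a tag penalty cancels in this ratio, since it might differ among variants. Variants whose ratio is reliably below 0.5 in the validated format will advance to neuronal work.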